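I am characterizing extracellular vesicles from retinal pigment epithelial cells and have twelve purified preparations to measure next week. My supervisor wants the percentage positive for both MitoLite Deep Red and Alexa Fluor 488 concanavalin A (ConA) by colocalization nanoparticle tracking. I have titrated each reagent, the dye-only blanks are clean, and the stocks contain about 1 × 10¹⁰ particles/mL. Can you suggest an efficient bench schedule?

Load the vesicles with MitoLite before they meet any ConA. Combining the reagents would save a step, but it can wipe out most MitoLite detection and therefore most double positives. Distinct targets and good individual titrations offer no protection.

Mix 10 µL of sample with 1 µL of MitoLite working solution and leave it in the dark at room temperature. Try an hour, since the optimum is unsettled. Pipette in 1 µL of ConA without washing, wait another hour, bring to 1 mL with PBS, and read scatter and both colors.

The evidence comes from few vesicle sources, so test one preparation before committing all twelve. Include unstained, single-dye, together and staggered tubes, matching volumes, concentrations and exposure times. In each channel, divide fluorescent concentration by scatter concentration, then divide the dual-stain value by the single-stain value. Expect staggering to preserve around two-thirds or more. Where the shortfall exceeds replicate variation, delay ConA further or use less.

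Finally, give your supervisor double positives as a percentage of each channel separately.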